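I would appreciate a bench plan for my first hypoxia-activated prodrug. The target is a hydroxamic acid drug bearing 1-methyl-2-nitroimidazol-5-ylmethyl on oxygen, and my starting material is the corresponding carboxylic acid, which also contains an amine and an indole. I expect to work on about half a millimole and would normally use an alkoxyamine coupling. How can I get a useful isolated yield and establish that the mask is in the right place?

Make the hydroxamic acid first, then alkylate it. Your usual coupling guarantees the oxygen linkage, but here it relies on an alkoxyamine that is unstable in ordinary laboratory use. Spontaneous breakdown and damage from the hydrazine used to prepare it are both unproven explanations. I favor alkylation because it needs none of that reagent, though a direct comparison is lacking.

1. Protect the amine and indole nitrogens with Boc groups.
2. Activate the protected acid with carbonyldiimidazole (1.5 equivalents) in dry THF for 4 hours at room temperature.
3. Add hydroxylamine hydrochloride (2.0 equivalents), stir for 19 hours, and isolate the hydroxamic acid. Expect a yield of half to three quarters.
4. Dissolve it in dry DMF, using 1.5 mL for 0.57 mmol. Cool to −5 °C, add sodium hydride (1.5 equivalents), and stir for 10–20 minutes. This combination can undergo thermal runaway, so keep it small and never apply heat.
5. Add the chloromethyl nitroimidazole (1.1 equivalents), handling it as a hazardous alkylating agent. Let the flask reach room temperature and stir for 18 hours.
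6. Quench cautiously in the cold and purify the product.
7. Confirm by carbon NMR that the methylene is bound to oxygen, and only then remove the Boc groups.

If your scaffold cannot tolerate base, test coupling before relying on it. Prepare a few milligrams each of the nitroimidazole and nitrobenzyl alkoxyamines, couple both immediately, and measure yields by NMR against an internal standard. Two good yields mean you can keep coupling, always working that promptly. Two failures call for troubleshooting the shared steps. Success with nitrobenzyl alone reveals the problem without explaining it, and calls for a small alkylation attempt.

Otherwise, follow the numbered route. The alkylation gives about 70–85% on small batches of di-Boc panobinostat, where it is established. Run a pilot on your compound, and commit the rest once carbon NMR confirms the linkage.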